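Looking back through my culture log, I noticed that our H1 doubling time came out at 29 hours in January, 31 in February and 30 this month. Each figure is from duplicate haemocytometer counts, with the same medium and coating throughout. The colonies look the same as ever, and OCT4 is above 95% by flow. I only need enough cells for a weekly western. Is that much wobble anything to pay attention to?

No, that's about as steady as cell culture gets. Your figures are 30 hours give or take one, with no trend, and that's a normal doubling time for H1.

Haemocytometer counts commonly vary by 10% or more, and over a three or four day growth period that alone shifts the calculated doubling time by an hour or two. With unchanged colonies and OCT4 above 95%, there's nothing to investigate.

I'd only look into a sustained shift of around 20% over several passages, or a change in how the colonies look. Otherwise, keep your usual splitting schedule and carry on with the westerns.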